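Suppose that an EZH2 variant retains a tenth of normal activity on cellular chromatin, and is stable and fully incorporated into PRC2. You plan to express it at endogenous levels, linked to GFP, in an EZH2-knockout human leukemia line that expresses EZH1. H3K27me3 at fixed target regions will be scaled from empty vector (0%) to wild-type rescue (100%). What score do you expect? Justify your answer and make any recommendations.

**Model answer.** The scale assumes that background measured in one condition survives unchanged in another. When treatment removes part of that background, subtraction counts the loss against whatever the treatment produces. Weathered rock, for example, can yield less extractable material than freshly crushed rock, probably because leaching removes reactive surfaces, so any newly formed products are undercounted.

Here the removable background is probably methylation by EZH1, which can use the PRC2 subunits until EZH2 displaces it. If empty vector lies a fraction f of the way from inactive rescue to wild type, the score is 100 × (0.1 − f)/(1 − f). I expect less than 10%, and a negative value if f exceeds 0.1. The exact figure cannot be predicted, because f must be measured.

Since EZH1 protein is elevated in the knockout but reduced again by active and inactive EZH2 alike, I would set 0% with catalytically dead EZH2 Y731F. I would match its expression, confirm assembly and compare EZH1 across arms by western blot. Calculating 100 × (variant − dead)/(wild type − dead) within each replicate should then return about 10%.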